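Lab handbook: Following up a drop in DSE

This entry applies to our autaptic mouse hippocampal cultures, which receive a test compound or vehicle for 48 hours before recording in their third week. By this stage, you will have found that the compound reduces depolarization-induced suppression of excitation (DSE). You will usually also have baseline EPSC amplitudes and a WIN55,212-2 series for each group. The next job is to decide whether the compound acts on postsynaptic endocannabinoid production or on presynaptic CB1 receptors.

1. Test both 2-AG and THC before calling CB1 intact. WIN is so efficacious that its whole curve, EC50 included, can survive an impairment that nearly eliminates DSE. Spare receptors probably explain this, and agonists that need more of the receptors expose losses sooner.

2. Apply about 0.1–10 µM 2-AG to treated and vehicle sister cultures, because supplying it bypasses synthesis. Controls should have an EC50 around 0.4 µM. Adjust the range until both curves level off.

3. Apply about 0.01–1 µM THC while stimulating at 0.1 Hz. Faster stimulation weakens this partial agonist's effect. Record WIN at the same rate for a fair comparison.

4. Express inhibition as 100 × (1 − drug amplitude/baseline amplitude). Fit logistic curves and compare both EC50 and maximum, since either can change. For responses too small to fit, run two-way ANOVA on shared concentrations.

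5. If 2-AG is weaker, retest a submaximal concentration in 1 µM JZL184, which blocks its breakdown. Confirm the block by looking for prolonged DSE. A deficit that remains argues against accelerated degradation.

6. Probe adenosine A1 receptors to see whether the problem extends beyond CB1. Pair 10 nM cyclopentyladenosine with the partial agonist capadenoson at 30 nM, because a full agonist could hide a loss here too.

7. Assign the site. Weak 2-AG and THC responses implicate CB1 signaling, while normal responses to all three agonists point toward supply. Write "reduced function", because these recordings cannot separate receptor number from coupling.

8. Examine inhibitory synapses separately, since they can have far more CB1 and may be unaffected.

9. Confirm the pattern in a fresh plating. Support for it is thin and findings across labs are mixed, so it may not hold for your compound.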